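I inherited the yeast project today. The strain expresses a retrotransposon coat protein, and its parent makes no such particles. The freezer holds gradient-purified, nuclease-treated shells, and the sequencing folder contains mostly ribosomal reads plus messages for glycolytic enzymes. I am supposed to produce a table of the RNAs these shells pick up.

I could rank the reads, but would the parent give me the same ranking? Cellular complexes might sediment there and protect RNA too. I cannot know how much yeast contributes without measuring it.

I will grow both strains in triplicate, harvest equal cell numbers and cut identical gradient positions, however blank the parent's tube looks. Digestion and library preparation must match. For each transcript, I will divide shell counts per million by the parent fraction's value and shortlist significant enrichments of eightfold or more. Unenriched RNAs stay unresolved, since nonselective capture remains possible.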